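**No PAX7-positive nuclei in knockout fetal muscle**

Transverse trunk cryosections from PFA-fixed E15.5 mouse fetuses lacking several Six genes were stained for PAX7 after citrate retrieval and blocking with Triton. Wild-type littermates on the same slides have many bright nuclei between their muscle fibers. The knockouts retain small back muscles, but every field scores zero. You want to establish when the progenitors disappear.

The usual first move is to stain younger fetuses the same way. Test sensitivity first. Deleting upstream regulators may lower PAX7 per cell, so a protocol adequate for littermates can miss surviving mutant progenitors.

1. Rehydrate adjacent 10–12 µm mutant sections in PBS, choosing myosin-positive back muscle.
2. Compare citrate alone (pH 6, 95°C for 15 minutes, then 20 minutes of cooling), acetone alone, and citrate followed by acetone. **Use acetone at −20°C for 10 minutes, then air-dry for 10 minutes before blocking.**
3. Block for 1–3 hours in 5% horse serum with 0.5% Triton.
4. Apply primary overnight at 4°C and secondary for 45–60 minutes at room temperature. Include no-primary controls.
5. Use whichever treatment best reveals specific mutant nuclei on both genotypes, and count per muscle area.

Evidence for acetone is limited and qualitative, so your own comparison matters. Before accepting any zero, demonstrate detection in mutants at another stage or site, and check MYOD, myogenin or a lineage reporter. Meanwhile, record "no PAX7-positive cells were detected under these conditions."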